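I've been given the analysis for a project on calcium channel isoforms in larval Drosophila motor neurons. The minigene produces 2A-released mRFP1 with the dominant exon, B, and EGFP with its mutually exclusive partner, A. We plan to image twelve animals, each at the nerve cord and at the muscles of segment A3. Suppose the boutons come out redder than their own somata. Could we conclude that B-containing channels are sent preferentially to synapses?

That argument would use the distribution of a detached marker to locate the thing it stands for. A marker's proportions can vary across a cell without the real product following suit. And when each variant has just one label, a property of the label looks exactly like a property of the variant.

Redder boutons are what I'd expect anyway, since such reporters favour the dominant exon more in terminals than in somata, at least for the one gene with evidence. The cause is unknown. Transcript transport with local translation is possible but untested. My fluorophores aren't attached to channels, so we could announce channel sorting where there is none. With one construct, I couldn't even exclude a colour effect.

I could conclude only that the signal ratio differs between compartments, which must therefore be calibrated and compared separately. To go further, I need the swapped construct. For each version I'll compute D = log2[(B/A in terminals)/(B/A in somata)] per animal. If D stays positive, the shift follows the exon, and if it turns negative, it follows the colour. Stray light or background errors could fool both versions, so I'll try sparser expression and vary the subtraction. If the shift survives, I'll report an exon-linked reporter difference and leave channel location to isoform-specific tags.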